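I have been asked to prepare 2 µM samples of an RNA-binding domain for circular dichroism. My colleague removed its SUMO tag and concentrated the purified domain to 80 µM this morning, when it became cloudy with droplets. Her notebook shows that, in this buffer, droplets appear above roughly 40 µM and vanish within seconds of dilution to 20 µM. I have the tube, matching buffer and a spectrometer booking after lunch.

My instinct is to dilute and spin, so I should check whether that could throw the protein away. It could if the diluted sample were still condensed. Yeast Edc3 and Pat1 form droplets below 1 µM and hold together in salt or glycerol. With something like those, I would screen arginine within the first hour, because waiting a day raises the amount needed.

The notebook settles it for this domain. Its boundary is around 40 µM, and its droplets reverse readily on dilution. My target sits twentyfold below that boundary, so nothing should remain condensed for the centrifuge to remove. Arginine would offer no benefit, and its far-ultraviolet absorbance would interfere with the spectrum.

I will mix the stock gently so that I sample it evenly, then add 25 µL to 975 µL of matching buffer. After a few minutes I will spin out dust and measure the supernatant concentration, which I need for calculating molar ellipticity anyway. Then I will record the buffer blank and the spectra as planned.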